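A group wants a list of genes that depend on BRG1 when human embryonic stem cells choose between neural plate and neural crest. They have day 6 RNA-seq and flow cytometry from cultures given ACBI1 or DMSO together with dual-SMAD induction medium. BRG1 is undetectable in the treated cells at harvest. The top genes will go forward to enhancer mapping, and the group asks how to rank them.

Work out what the comparison measures. Let induction occur at time zero, dosing begin at s, protein removal take d, and chromatin take a further L to respond. Function is lost at s + d + L. Testing the first response to induction therefore requires s ≤ −(d + L).

With s = 0, this fails however fast the degrader is. A blot at harvest cannot reveal the failure, and the ranking may omit crest and dorsal genes altogether.

The separate contributions of d and L are unresolved, so set s empirically. Give 0.5 µM ACBI1 or DMSO 24 hours before induction, verify BRG1 loss and retained OCT4 and NANOG on day 0, and redose daily.

Exposure has two boundaries, so move one at a time. Start on days 0, 1, 2 or 3 and treat until harvest. Separately, start on day −1 and wash out on each of those days, checking BRG1 recovery.

Rank genes from pretreated, continuously dosed cultures against vehicle. These timings rest on one line, and ACBI1 also removes SMARCA2 and PBRM1, so confirm candidates by SMARCA4 knockdown.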